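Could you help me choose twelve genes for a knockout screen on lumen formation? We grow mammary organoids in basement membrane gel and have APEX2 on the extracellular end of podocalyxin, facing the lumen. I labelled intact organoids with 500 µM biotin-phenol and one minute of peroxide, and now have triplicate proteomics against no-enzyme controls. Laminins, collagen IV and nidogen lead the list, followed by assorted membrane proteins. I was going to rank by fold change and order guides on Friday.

Please hold the order until you have seen where the biotin went. Your bait faces the lumen, yet your best hits belong on the outside of the organoid. Under these conditions, surplus radicals may pass saturated local targets and label distant matrix. That labelling needs APEX2, so it would score as excellent enrichment, and ranking by fold change could fill your screen with the wrong genes.

1. Label organoids exactly as before and stain for the fusion and biotin. Image from the lumen out into the gel, and measure the offset between peaks. Podocalyxin is a good test bait because it lies away from the matrix.

2. If the rim is bright, incubate labelled, fixed organoids in 0.05% collagenase for 30 minutes. A vanishing rim supports a matrix sink. Increase the laser power afterwards to look for luminal signal.

3. Put most of your effort into a dilution series of 500, 50, 40, 20 and 10 µM biotin-phenol. Load for 30 minutes and react for one minute in 1 mM peroxide throughout. Quenching after 15 seconds is another option.

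4. Compute R = (apical intensity − background) / (matrix intensity − background) for individual cells. Adopt conditions that combine high R with aligned peaks and dependable signal.

5. Use the preparation you will actually harvest. Releasing organoids from the gel, or adding a bait in another compartment, means titrating again.

6. If the original label was displaced, repeat the proteomics under the conditions you have validated by imaging, and choose your twelve from that ranking. Simply deleting matrix proteins would leave any basolateral proteins labelled along the way.

I am extrapolating from limited HRP imaging in flies. APEX2 shares the chemistry, but the mechanism is inferred and the gain in proteomic specificity is unproven, so stain for your favourite candidates before committing to knockouts.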